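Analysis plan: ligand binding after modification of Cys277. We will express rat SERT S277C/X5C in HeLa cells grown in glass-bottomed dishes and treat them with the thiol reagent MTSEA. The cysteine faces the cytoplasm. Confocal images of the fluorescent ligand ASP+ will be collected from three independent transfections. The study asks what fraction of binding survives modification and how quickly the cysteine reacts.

The usual approach would be to use as little detergent as possible and report the binding left at the highest MTSEA concentration as a property of modified transporter. Its flaw is that poorly permeabilized cells are incompletely modified. At 10–15 μg/mL digitonin, even 5 mM MTSEA leaves about half of binding, although full modification abolishes it. Omitting detergent is no solution, because in bench experience MTSEA does not detectably modify this cysteine in intact cells within 15 minutes, despite being considered membrane permeant.

We will therefore proceed as follows.

1. Every dish, including controls, will receive 25 μg/mL digitonin, the dose that permits complete inhibition in this system.

2. The endpoint will be membrane binding. This dose nearly abolishes uptake, while more than half the ASP+ binding signal should remain.

3. MTSEA will be applied at 1 μM to 5 mM together with the digitonin for five minutes at 22 °C, and then washed away.

4. Cells will receive 10 μM ASP+ for five minutes and three rapid washes before imaging. Measurement regions will follow the membrane and exclude intracellular fluorescence.

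5. Background will be defined with 10 μM fluoxetine. Remaining binding will equal (treated signal − background)/(MTSEA-free signal − background).

6. Each transfection will include the X5C parent, which lacks Cys277. We expect some inhibition of it, at a rate a few hundred times slower.

7. The rate constant will be k = ln(2)/(t × IC50), where t is 300 seconds and IC50 is molar. Rates will be compared only at one digitonin dose.

Should inhibition remain partial, we will repeat the curves and controls at 25 μg/mL and two higher doses, and adopt the lowest that gives maximal inhibition while preserving specific binding. We will attribute residual binding to modified transporter only if inhibition levels off with both detergent and reagent.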